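Dear colleague,

Certain leukemia cells tolerate the antioxidant N-acetylcysteine, and tolerate the protective compound 8-CPT-cAMP, yet die when given both, possibly through sustained calcium signalling. In an irradiation experiment, those deaths look like evidence that protection requires oxidants, although they seem unrelated to antioxidant action.

Botanists have a similar difficulty. They apply streptomycin to stop leaves repairing their photosynthetic machinery, but it also slows removal of a protective pigment, apparently indirectly. The mechanisms differ, yet each reagent changes something that its user assumes it leaves alone.

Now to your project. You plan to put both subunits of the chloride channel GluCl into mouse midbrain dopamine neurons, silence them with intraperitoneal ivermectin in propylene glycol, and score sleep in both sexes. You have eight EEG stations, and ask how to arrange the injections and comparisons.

You too will be inferring function from a reagent's effects, and whatever else it does will arrive in the same measurement. Ivermectin is your antioxidant, and lost sleep could mislead you as those deaths do, making the neurons seem sleep-promoting or concealing a role in waking. Unlike the leukemia case, yours needs no second drug, so the revealing control is ivermectin without a working channel.

At 10 mg/kg, ivermectin alone can increase waking at the expense of NREM and REM sleep. You have little room below that: on the sparse evidence available, 5 mg/kg works and spares control sleep, but 2.5 mg/kg changes no sleep even with both subunits. Prepare controls carrying only the β subunit, and record a baseline day and at least two days after 5 mg/kg. If their sleep holds steady, confirm silencing in two-subunit mice. Then give both groups vehicle followed by ivermectin at the same circadian time, record for four days, and compare their changes.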